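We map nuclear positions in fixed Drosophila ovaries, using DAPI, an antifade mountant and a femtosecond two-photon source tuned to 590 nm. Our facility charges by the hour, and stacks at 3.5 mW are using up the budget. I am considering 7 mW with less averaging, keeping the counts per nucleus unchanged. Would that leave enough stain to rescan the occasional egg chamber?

It probably would, if your present stacks do. The textbook cubic estimate predicts eightfold faster fading and double the dose, but mounted DAPI near this wavelength appears to bleach with an exponent between 1 and 2. Signal rises roughly as power^1.7. Expect two to four times faster fading, about a third as many frames, and 0.6–1.2 times the bleaching per stack. Budget for the top of that range. Support for these figures is limited, and saturation may begin around 7 mW, so compare initial fading rate divided by signal at both settings in spare ovaries.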